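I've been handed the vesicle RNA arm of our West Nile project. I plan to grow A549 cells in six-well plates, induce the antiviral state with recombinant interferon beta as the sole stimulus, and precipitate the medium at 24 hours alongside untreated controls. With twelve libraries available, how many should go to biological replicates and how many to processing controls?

I'll be assigning RNA to vesicles because it comes down with them. That misleads when another carrier is collected too, especially in just one arm of a comparison. In infected cultures, virions do this, bringing genomes and possibly host RNA. There I would heat the medium at 56°C with RNase A before precipitating, and reserve material to verify clearance.

But that problem requires virions, and these cells only receive a purified protein. Neither arm can produce West Nile particles, so I have no clearance to demonstrate.

All twelve libraries can go to biological replicates, six per condition. I'll clarify and precipitate as usual, process treated and control samples together, and compare their vesicle-enriched pellets.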